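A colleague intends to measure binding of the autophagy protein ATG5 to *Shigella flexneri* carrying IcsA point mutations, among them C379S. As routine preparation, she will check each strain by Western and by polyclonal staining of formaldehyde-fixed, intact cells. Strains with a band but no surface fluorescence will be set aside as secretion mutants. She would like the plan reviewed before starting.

The exclusion rule could discard a usable strain. In *S. flexneri*, C379S is exported and blots normally, yet at least one polyclonal misses it entirely on fixed cells. She should expose intact cells of each dark strain to proteinase K alongside wild type, then blot, using conditions that destroy wild-type passenger but spare a protease-sensitive periplasmic protein in both. She should also look for cleaved passenger in filtered, precipitated medium. I recommend keeping every mutant that digests like wild type and sheds, whatever its fluorescence.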